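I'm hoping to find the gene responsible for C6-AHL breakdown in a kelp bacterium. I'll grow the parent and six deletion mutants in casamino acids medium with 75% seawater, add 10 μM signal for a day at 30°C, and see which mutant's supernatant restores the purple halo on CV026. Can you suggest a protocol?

Even the right mutant could look fully active, since that medium can cancel the halo in a day without bacteria. Use it just to grow your strains for 24 hours. Collect the cells, discard the medium, and suspend them in 0.5 mL of phosphate-buffered saline plus 10 μM C6-AHL. Shake overnight at 30°C and assay the supernatants. This format picks up real degradation, though a direct comparison with cultures is lacking. Incubate cell-free buffer plus signal alongside, and compare mutants with the parent only when that control's halo is strong.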